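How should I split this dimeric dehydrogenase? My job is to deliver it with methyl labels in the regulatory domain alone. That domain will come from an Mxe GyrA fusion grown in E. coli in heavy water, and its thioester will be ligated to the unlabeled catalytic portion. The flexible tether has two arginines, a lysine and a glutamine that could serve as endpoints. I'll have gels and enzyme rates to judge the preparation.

Only fusion that is still intact at harvest can give me thioester. Arg, Lys and Gln look dependable in tables, yet in flexible tethers they often lose about half inside the cell. Gly, for all its poor standing, releases well with thiol. I'll therefore try all four sites in ordinary medium, each alongside a Gly replacement.

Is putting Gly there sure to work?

No. The pattern comes from one protein, results differ between labs, and the surrounding sequence may be what protects a junction. A leaky site could stay leaky, which is why I'm testing position as well.

After 6 hours at 25 °C, I'll estimate intact fusion by gel and check the cysteine partner's supply too. I'll load chitin without thiols, cleave with MESNA, and look for fusion left on the beads. Limited evidence says Gly ligates better than Gln, so I'll compare them at matched concentrations. Then I'll measure enzyme rates and spend the heavy water on the junction giving the most active, ligated dehydrogenase per liter.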